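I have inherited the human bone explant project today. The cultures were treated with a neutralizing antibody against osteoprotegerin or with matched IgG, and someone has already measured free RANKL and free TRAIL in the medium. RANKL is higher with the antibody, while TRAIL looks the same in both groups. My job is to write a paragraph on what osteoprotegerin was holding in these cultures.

Before writing, I need to know whether this antibody can actually pull TRAIL off. Freeing RANKL doesn't prove that, even if the contact surfaces overlap. I'll bind each ligand to immobilized osteoprotegerin first, since starting with antibody would only test blocking. Then I'll add antibody around the culture dose, or isotype, with ligand held steady. After six hours I'll wash and compare retained ligand. If TRAIL comes off, its flat level suggests a small pool or fast clearance. If it doesn't, I could be missing a substantial reservoir, and I'll request an osteoprotegerin knockdown.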